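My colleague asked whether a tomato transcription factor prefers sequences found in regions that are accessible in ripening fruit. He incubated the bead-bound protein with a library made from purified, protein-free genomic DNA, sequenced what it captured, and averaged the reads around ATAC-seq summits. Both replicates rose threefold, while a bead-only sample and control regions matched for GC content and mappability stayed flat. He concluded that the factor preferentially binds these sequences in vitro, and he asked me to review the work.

Most people would first compare the averaged signal with the matched regions and the bead-only sample, and here that is right. In ChIP-seq, those controls could mislead, because accessible chromatin can yield extra DNA before the pull-down, making matched input chromatin essential. His DNA was stripped of protein before the library was made, so chromatin could not affect its recovery. He should report the ratio of mean coverage at summits to that at controls for each replicate, with an interval from resampling regions. His conclusion about binding in vitro stands.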